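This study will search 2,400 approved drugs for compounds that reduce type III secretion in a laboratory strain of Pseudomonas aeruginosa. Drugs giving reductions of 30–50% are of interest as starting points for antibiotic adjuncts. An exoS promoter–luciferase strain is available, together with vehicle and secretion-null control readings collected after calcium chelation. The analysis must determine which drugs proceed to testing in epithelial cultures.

The usual first move is to select dim wells and check only those for secretion. In Yersinia, however, limited evidence suggests that transcriptional feedback needs roughly 70% inhibition, hiding modest inhibitors even from lenient cutoffs. Pseudomonas may differ, so we will calibrate luminescence against supernatant gels across partial inhibition.

Unless it tracks that range, every drug will undergo a supernatant ExoS immunoassay. Using density-adjusted values, inhibition will equal 1 − (drug − null)/(vehicle − null). Reproducible, nontoxic reductions of about 30% or more will proceed to gel confirmation regardless of luminescence.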